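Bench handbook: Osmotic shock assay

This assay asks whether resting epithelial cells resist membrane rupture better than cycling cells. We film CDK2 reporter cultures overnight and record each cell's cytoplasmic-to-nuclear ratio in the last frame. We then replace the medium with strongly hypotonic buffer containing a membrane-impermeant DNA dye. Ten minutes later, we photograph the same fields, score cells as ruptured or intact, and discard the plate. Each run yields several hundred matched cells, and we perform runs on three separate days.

Compare rupture between two groups, quiescent and cycling, defined just before the shock.

1. Assign the groups from the overnight traces, with a cutoff calibrated on untreated cells. Use the recent history as well as the last frame, since newborn cycling cells can briefly have low ratios.

2. Keep those labels throughout. They become misleading when a stress experiment lasts long enough for cycling cells to enter quiescence and survive better, which hides protection and calls for tracking converters separately. That change takes hours. This assay ends after ten minutes, so each cell meets the shock in its recorded state.

3. Divide ruptured cells by starting cells within each group. Exclude cells that were already dead, and list detached cells separately, because unequal losses could distort the comparison.

4. Calculate the difference between groups for each day, and report its mean and confidence interval. Days are the independent replicates.

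5. Interpret the difference directly as the association between quiescence and immediate rupture. A narrow interval around zero means that resting cells have little or no advantage in this assay.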